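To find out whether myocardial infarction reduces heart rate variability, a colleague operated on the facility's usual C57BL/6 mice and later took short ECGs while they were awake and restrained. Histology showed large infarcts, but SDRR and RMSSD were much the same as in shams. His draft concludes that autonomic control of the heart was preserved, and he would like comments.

That conclusion does not follow. Restrained C57BL/6 mice have almost no variability left to lose, even with large infarcts. He should repeat the work in C57BL/6 × 129/Sv F1 hybrids, whose SDRR and RMSSD start three to four times higher and drop by roughly 60–80% after infarction. Because this may not hold in every laboratory, he should first record ten-minute ECGs from both strains in his own restrainer and confirm a severalfold gap. He should then allocate about twice as many hybrids to infarction as he needs survivors, since around half will die.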